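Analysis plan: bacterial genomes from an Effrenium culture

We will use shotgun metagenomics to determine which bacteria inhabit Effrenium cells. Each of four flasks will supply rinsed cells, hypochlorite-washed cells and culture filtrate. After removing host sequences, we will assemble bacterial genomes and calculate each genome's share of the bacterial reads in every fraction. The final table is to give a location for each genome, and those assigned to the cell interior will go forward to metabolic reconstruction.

A table that assigned every hypochlorite-depleted genome to the surface could exclude a true endosymbiont. In 16S data, the chlamydial symbiont of Cladocopium goes from abundant to a few percent or less on bleaching, possibly because most of its population lies outside the host. It nevertheless occupies the interior as well as the wall. Our libraries will depend on the same kind of wash, so we will assign locations as follows.

First, we will assess association by comparing rinsed cells with filtrate. Second, we will tabulate rinsed and bleached shares separately. Their denominators differ, so their ratio will not serve as an estimate of the internal fraction.

Third, each abundant but depleted taxon will be examined by specific fluorescence in situ hybridization in rinsed, unbleached cells, alongside an antisense control. We will count interior and wall signals in orthogonal confocal views of about 40 positive cells. Clear interior signal will be scored as at least partly intracellular, and exclusively wall-bound signal as surface-attached in that sample.

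Genomes still awaiting imaging will be listed as closely associated, with location unresolved, and retained for metabolic reconstruction.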